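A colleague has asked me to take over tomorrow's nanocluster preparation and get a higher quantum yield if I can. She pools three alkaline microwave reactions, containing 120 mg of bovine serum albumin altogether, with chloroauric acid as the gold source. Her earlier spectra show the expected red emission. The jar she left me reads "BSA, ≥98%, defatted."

Her purity is already right, and that counts most. The word I notice is "defatted." Such albumin seems ideal because it opens up easily, yet alkaline heating opens ordinary albumin just as far. Meanwhile, it lacks the bound fatty acids that help clusters emit, possibly by stiffening their surroundings. If I were buying powder to use untouched, I would pick an equally pure, non-defatted grade.

With this jar, I can gain about a quarter by supplying six palmitic acid molecules per albumin, even once the clusters have formed. The pool needs 6 × 120 × 256/66,400 = 2.8 mg, so 185 µL of a 15 mg/mL ethanol solution would treat all of it.

Lots may differ, so tomorrow I will divide the fresh pool and dose portions proportionally at 0, 1, 2 and 6 equivalents, with matched ethanol. At equal ages, I will excite dilutions at 280 nm and compare integrated red emission divided by absorbance. I have no grounds to expect more from exceeding six.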